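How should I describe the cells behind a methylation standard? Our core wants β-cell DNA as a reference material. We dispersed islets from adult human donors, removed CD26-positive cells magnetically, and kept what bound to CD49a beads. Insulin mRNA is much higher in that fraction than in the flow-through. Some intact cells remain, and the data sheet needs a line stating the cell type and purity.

Bulk measurements pool every cell the beads retain, so high insulin mRNA can coexist with considerable non-β DNA. With stem-cell islets, this sort sometimes retains δ cells too. Results vary among labs and donor islets may behave differently, so examine each lot. Plate cells thinly and stain for C-peptide and somatostatin, with DAPI, since glucagon or SLC18A1 would leave δ cells unidentified. Among several hundred nuclei, calculate the percentages positive for only C-peptide and only somatostatin. Put both on the sheet, as estimated β purity and δ carryover.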